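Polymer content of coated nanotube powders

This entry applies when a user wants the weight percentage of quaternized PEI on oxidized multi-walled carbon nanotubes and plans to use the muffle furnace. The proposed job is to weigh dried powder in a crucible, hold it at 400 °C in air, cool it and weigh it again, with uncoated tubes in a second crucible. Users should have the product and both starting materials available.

1. Treat furnace loss as qualitative. In oxygen TGA, tubes coated with quaternized hyperbranched PEI lose far more than the blank and nitrogen-derived loading explain, probably because tube carbon also burns. Whether this happens in air isn't established, so assume no exemption.
2. Wash and dry the product to remove free polymer and water.
3. Measure nitrogen mass percentage, N, in product, starting tubes and the exact polymer applied, since both ingredients can contribute nitrogen.
4. Record 100 × (N_coated − N_tubes)/(N_polymer − N_tubes) as the estimated polymer wt%.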